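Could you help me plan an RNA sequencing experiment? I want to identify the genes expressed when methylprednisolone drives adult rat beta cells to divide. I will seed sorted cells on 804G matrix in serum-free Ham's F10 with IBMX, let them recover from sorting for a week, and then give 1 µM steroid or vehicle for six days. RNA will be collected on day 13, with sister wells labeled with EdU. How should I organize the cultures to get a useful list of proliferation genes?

A recovery week is the usual way to let sorting stress fade, but here it removes the response you want to sequence. Under your conditions, rat beta cells stop responding proliferatively to methylprednisolone by day 6, although they stay alive. You could get excellent RNA, and perhaps a list of steroid-regulated genes, from cultures in which the steroid never stimulated division.

Keep your day 13 harvest and move the first dose forward. Continuous treatment from the start keeps DNA synthesis elevated through day 15.

1. Divide each preparation into steroid and vehicle groups, with wells for RNA, EdU and counting in both.
2. After overnight attachment, count live cells and add 1 µM methylprednisolone or vehicle. This is day 1.
3. Renew the medium and additions every 72 hours, on days 4, 7 and 10.
4. Give the sister wells 10 µM EdU from day 10 to day 13.
5. On day 13, collect RNA, score EdU and count live cells again. Expect the treated population to have grown roughly 1.5-fold.
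6. Submit RNA from preparations in which the steroid raised labeling above vehicle. If it did not, check the cells, the dose and the EdU detection before paying for libraries.

If the exposure must last exactly six days, treat from day 1 to day 7, label on days 4–7, and harvest on day 7. Starting on day 3 also raises DNA synthesis, but a gain in cell number is established only for treatment from the start of culture.

Nobody knows why the response disappears. The cells might lose something specific to steroid signaling, or they might settle into deep quiescence, and neither idea has been tested. Your schedule does not depend on the answer, so drop the recovery week and dose the morning after sorting.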